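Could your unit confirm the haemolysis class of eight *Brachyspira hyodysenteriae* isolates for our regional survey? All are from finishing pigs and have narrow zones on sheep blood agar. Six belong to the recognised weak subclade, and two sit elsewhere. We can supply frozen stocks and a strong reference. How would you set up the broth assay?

We'll be comparing strains of different ancestry, and uniform culture conditions can understate whichever ones they don't suit. Stem-cell-derived lung cells, for instance, lose identity markers when grown with the support cells that their tissue-derived counterparts require.

For your isolates, the condition to watch is density at harvest, since one early sample could inflate your count of weak strains. Some isolates are weak on agar and at OD600 0.25 but fully active by about 0.55, through an unknown mechanism.

We would therefore test supernatants from independent cultures at both densities on washed sheep erythrocytes, matching your reference and a weak control at each. The two outsiders would go first, with one subclade member. We'll report "weak" only for a clear deficit at both harvests, and "strong, density dependent" wherever the gap closes.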